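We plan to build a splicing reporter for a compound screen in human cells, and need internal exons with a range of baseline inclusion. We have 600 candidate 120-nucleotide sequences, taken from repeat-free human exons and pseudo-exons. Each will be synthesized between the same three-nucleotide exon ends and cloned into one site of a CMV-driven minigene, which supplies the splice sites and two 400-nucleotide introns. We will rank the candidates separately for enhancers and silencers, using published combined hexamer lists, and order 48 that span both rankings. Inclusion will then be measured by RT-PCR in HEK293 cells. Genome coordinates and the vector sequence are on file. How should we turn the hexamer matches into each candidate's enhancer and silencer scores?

Every candidate is 120 nucleotides long and will sit between the same splice sites and introns, under the same promoter. That removes most of what complicates comparisons between natural exons. Raw counts and densities will give identical rankings, and native splice-site strength and intron length will not travel with the insert, so the genome coordinates add little to the score.

The insert does acquire new neighbours. Hexamers crossing into the fixed three-nucleotide ends will vary among candidates, so the sequence to scan is the assembled 126-nucleotide exon. Motifs wholly within the vector are common to all and cannot change the ranking.

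Overlapping matches might seem to inflate the scores, since one purine-rich stretch can hit several listed hexamers. However, longer runs plausibly offer more binding opportunities, and you only need a broad spread of activity. Repeats are already excluded, which limits the extreme cases. I would not add weights either, because membership in a combined list gives no common measure of strength, and appearing in several source lists need not mean a stronger effect.

Exons and pseudo-exons will differ in base composition, but much of that difference is the regulatory signal you want, so correcting it away would be counterproductive. Pseudo-exons are also more likely to carry stop codons. Although 126 nucleotides preserves the frame, an in-frame stop could trigger decay of the included product if your minigene is translated, making it look like skipping. That concerns which candidates you order and need not enter the scores.

I would slide a six-base window along the sense strand of each assembled exon, one base at a time, and count the enhancer and silencer matches separately across the 121 windows, including overlaps and using deduplicated lists. Rank on those two counts and choose your 48 across both, passing over candidates with in-frame stops if the reporter is translated through that exon. I am fairly confident this will give you a useful range of inclusion, though it will predict individual exons only roughly.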